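Vowel-clamping software is meant to let speakers hear themselves without their natural variability. Even at its strongest setting it can leave about half, probably through tracking and filtering errors, so users must measure what actually reaches the headphones.

A drug-controlled recombinase is meant to leave mouse genes untouched until dosing. In one line it acts in the undosed thymus, where growth-promoting mutations can amplify the leak fatally. In each case, a nominal "off" leaves enough to matter.

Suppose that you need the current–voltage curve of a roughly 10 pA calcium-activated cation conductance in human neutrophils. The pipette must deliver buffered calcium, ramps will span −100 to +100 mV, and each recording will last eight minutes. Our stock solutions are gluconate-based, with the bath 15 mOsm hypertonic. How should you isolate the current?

These stocks set anion current nominally to zero, but a target this small is vulnerable to whatever escapes. Like the undosed recombinase, the swelling-activated channel works without its advertised trigger, because dialysis opens it. Like the software, substitution removes only part of the signal, because gluconate permeates. The curve would show false outward rectification. Perforated patch avoids activation but cannot deliver your calcium buffer, so you need a blocker.

1. Keep pipette ionic strength near 150 mM, suppress proton current with 100 µM free Zn²⁺ in the bath after checking that it spares your current, and allow for calcium and zinc binding by gluconate.
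2. Test 100 µM NPPB on the cation current, and include it in the bath throughout. If it interferes, try 10–20 µM DCPIB.
3. Follow pilot cells for all eight minutes.
4. Replace bath gluconate with chloride, keeping free divalents constant and correcting junction potentials. Accept the recipe only if outward current does not increase.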